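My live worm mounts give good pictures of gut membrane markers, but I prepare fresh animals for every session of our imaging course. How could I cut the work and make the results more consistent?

I'd try one heat-fixed batch for the whole course. Membrane-anchored markers generally stay bright for months, and gut autofluorescence nearly disappears.

1. Synchronize and harvest young adults, picking carriers if the marker is on an array.
2. Rinse, omit levamisole, and add about 1 mL of 95°C water. Test a few seconds to a minute, choosing the shortest that removes granule fluorescence. Cool promptly.
3. Store dark at 4°C in buffer with azide. Mount on agar pads and seal, with spares because students will bleach them.

Compare a trial slide with live animals, recheck periodically, and save reference images and microscope settings.

Heat rounds the lumen and disrupts peripheral membrane markers. If that matters, try 2% methanol-free formaldehyde in PBS for 15 to 20 minutes, three washes, and antifade with spacers. Expect a few weeks of use.

If fixation blurs the membranes or you teach dynamics or lumen shape, stay live, using timed egg lays three days ahead at 20°C and pads made in batches and kept humid.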